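When does adding a blocker measure more than you intended?

Biochemists estimate receptor binding from how much labelled antibody fragment an unlabelled excess displaces. If the labelled fragment carries a cell-penetrating peptide, the competitor can also lower binding to cells nominally lacking the receptor, possibly by disrupting nonspecific contacts. The receptor gets credit for both.

Cell biologists use bafilomycin to stop digestion in lysosomes, expecting proteins sent there to pile up. But the pump it inhibits also acidifies the Golgi, an earlier stop, and prolonged treatment probably strands some proteins there. Delivery to lysosomes is then underestimated.

In each case the treatment appears to touch two processes that feed one measurement.

**Exercise.**

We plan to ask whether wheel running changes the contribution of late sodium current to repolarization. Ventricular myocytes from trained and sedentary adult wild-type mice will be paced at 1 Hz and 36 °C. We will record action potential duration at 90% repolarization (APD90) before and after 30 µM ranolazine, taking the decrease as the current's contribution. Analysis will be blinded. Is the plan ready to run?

**Solution.** The plan assigns a drug's entire effect to one target. A second affected process will inflate that estimate if it works alongside the target, as nonspecific binding does. If its disruption pushes the readout the other way, as Golgi trapping does, the conclusion can reverse. APD90 depends on opposing inward and outward currents, so both errors are possible.

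Which occurs has to be learned by experiment. Under these conditions ranolazine inhibits late sodium current yet prolongs APD90, presumably through other, unidentified currents. It does so although its familiar off-target, the potassium current IKr, is negligible in mice. The calculation would return a negative contribution.

Revise the plan to use the more selective eleclazine at 10 µM. It shortens APD90 even in wild-type cells, suggesting that basal late current does matter. Treat both groups, confirm block in voltage clamp at that concentration, and compare each cell's percentage change against time-matched vehicle recordings.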